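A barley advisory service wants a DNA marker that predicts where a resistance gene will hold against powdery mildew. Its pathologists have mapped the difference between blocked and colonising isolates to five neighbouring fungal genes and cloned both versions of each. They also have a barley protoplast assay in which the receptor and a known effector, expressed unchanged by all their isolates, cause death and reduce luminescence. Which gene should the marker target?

Mapping detects only differences, so a shared trigger is invisible to it. Death requires receptor, trigger and no effective suppression. With the first two constant, suppression may be what varies. Pairing candidates with receptor cannot reveal this, because nothing starts the response.

Therefore, alongside those pairs, measure receptor alone (B), receptor plus effector (D), and both plus each allele (S), keeping effector dose fixed. Death removes B − D and the candidate restores S − D, so rescue is (S − D)/(B − D). Target the gene whose colonising allele alone rescues without shifting baseline, then validate the marker across isolates.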